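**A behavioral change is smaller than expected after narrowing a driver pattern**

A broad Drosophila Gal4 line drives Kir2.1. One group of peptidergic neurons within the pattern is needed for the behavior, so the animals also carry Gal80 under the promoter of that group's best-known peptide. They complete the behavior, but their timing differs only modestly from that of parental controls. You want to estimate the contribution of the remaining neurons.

**Possible cause:** The spared cells may be partly silenced. Repression depends on having enough Gal80 in each cell, whatever the line is called, and completing the behavior does not prove full protection.

**Remedy:** Consider Gal80 lines made from the cells' other genes.

1. List their markers by segment, and identify the cells that matter most to your readout.
2. Choose a line that suppresses your driver there. For pupal ecdysis, prioritize abdominal neuromeres 1–4. MIP-Gal4 partly escapes CCAP-Gal80 in these segments, so use Burs-Gal80 or the narrower Pburs-Gal80.
3. Check coverage. The CCAP/MIP cells in neuromeres 8–9 are mapped as lacking bursicon and should stay silenced. Adding CCAP-Gal80 might protect them, but that combination is untested.
4. Combine each candidate with your driver and UAS-mCD8-GFP, and stain at the scored stage. Look for peptide without GFP in spared cells, and GFP in targets.
5. Repeat the timing with each Gal80, no Gal80 and parental controls, interpreting differences alongside the images.

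**Limits:** This ranking comes from qualitative larval staining and may change with other drivers or insertions.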